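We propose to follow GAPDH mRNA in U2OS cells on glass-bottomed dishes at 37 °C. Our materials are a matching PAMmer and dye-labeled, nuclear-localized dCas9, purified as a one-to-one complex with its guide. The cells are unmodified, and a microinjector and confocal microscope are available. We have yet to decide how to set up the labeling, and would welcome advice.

Any probe that needs a partner invites a question about proportions, since surplus copies give signal without selectivity. When cells make dCas9 from CMV and guide from a single U6 cassette, cytoplasmic labeling can fail, probably because most of the protein stays unloaded.

That requires protein to be supplied in excess of guide. Your dCas9 arrives already paired, and the cells make none of their own, so there is no such surplus.

I see no need for guide cassettes or an inducible line. Inject the complex with its PAMmer into nuclei, include the customary non-targeting complex at the same dose, and confirm specificity by smFISH.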